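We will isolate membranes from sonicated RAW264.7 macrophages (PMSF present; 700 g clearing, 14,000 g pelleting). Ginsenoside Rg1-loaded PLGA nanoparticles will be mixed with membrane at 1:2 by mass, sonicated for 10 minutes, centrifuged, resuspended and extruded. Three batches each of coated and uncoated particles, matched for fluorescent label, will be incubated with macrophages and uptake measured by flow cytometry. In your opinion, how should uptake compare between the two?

The cytometer will report fluorescence associated with each cell, so it is worth asking whether the groups could differ even if the coating did nothing. The obvious route is dye loss: ten minutes of sonication followed by centrifugation and extrusion can remove both label and particles, making the coated preparation look as though it evades uptake. Your matching deals with this, provided it is done on the finished suspensions at equal PLGA doses. A large residual mismatch would be needed to explain a clear difference.

Particles stuck to the cell surface also count, as does lipophilic dye that transfers into cell membranes. These could blur the comparison, but macrophages internalize PLGA readily, so with a well-retained label and washed cells I would expect true uptake to dominate. A parallel incubation at 4 °C would estimate the surface contribution.

The coating itself is the other consideration. Your 14,000 g pellet will contain organelle material alongside plasma membrane, and exposed phosphatidylserine or wrongly oriented patches could encourage engulfment. To reverse the result, these would have to outweigh the masking of bare PLGA, which adsorbs serum proteins and is already a good phagocytic target. Incomplete or impure coating is more likely to reduce the benefit, since the particles still gain a cell-like surface carrying self markers such as CD47. Size and zeta potential measurements will help show whether they are coated and unaggregated.

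I would expect the coated particles to be taken up less than the uncoated ones, giving a lower median fluorescence per cell. The reduction should be partial and clearest within the first few hours, and nearly all cells may still score positive in both groups. That prediction is for resting macrophages, since inflammatory activation can increase adhesion to the coating and narrow or reverse the gap.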